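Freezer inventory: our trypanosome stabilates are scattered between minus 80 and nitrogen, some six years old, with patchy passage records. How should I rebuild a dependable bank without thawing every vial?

Rebuild by line, thawing only the best candidate vial for each line you actually need. Six years in nitrogen is no concern, but viability declines at minus 80, so irreplaceable lines held only there come first.

Start with an inventory, working on dry ice, and record line, life stage, date, location, selection drugs and known history. Mark unknown passage numbers as unknown. Sort the lines into essential, replaceable and archive only, and move the minus 80 vials worth keeping into nitrogen. For parentals with doubtful histories, requesting a documented stock is often easier.

For each priority line, choose the earliest well-labeled nitrogen vial, and revive only a few lines at once to avoid mix-ups. Thaw quickly, dilute into 10 mL of warm medium, spin out the cryoprotectant, and restore selection after about 24 hours. Give slow cultures up to two weeks before trying another vial. For a last surviving vial, use a smaller volume and freeze a backup as soon as it grows.

Check doubling time, mycoplasma status and identity by PCR across the modified locus, since drug resistance alone won't distinguish related lines. For RNAi lines, confirm knockdown on induction, because they can lose responsiveness while staying resistant. If one fails, try an earlier vial, then reclone or retransfect.

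Within a few passages, freeze about five master vials and ten to twenty working vials. Use mid-log cells in medium with 10% glycerol, at roughly 1 to 2 million per vial for bloodstream forms or 10 million for procyclics. Cool at about 1°C per minute to minus 80 and transfer to nitrogen within a few days. Test thaw one vial per batch a week later, and discard nothing old until it passes.

Split the masters between two tanks, open them only to replenish working stocks, and replace running cultures every month or two. Give every vial a printed cryolabel with a unique ID linked to one shared log.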